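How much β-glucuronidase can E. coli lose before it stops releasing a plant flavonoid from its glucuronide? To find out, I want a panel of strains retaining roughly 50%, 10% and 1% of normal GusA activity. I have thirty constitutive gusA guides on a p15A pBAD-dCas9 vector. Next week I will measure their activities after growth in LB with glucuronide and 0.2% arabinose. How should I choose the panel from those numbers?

Take the arabinose out before you collect them. At 0.2% it leaves GusA low even without a guide, probably by catabolite repression. Your "normal" strain would already be depleted, and the 10% and 1% candidates could both disappear into background. Normalizing to a control given the same sugar won't recover those distinctions. You may well need no inducer, since pBAD can leak enough dCas9 for a strong guide to leave only about 1% activity.

Try a few likely strong guides first in LB with 1 mM p-nitrophenyl glucuronide. After three hours at 37°C, wash, permeabilize and measure initial rates per OD600. Look for roughly 100-fold glucuronide induction in the no-guide strain, with good guides undoing most of it. Should all be weak, work upward from tiny arabinose doses that leave the control unaffected.

Then calculate 100 × guide activity / induced control activity for all thirty, and choose reproducible guides nearest your targets. Recheck them in the flavonoid medium, where leakage may differ. These guides also repress the downstream transporter, so reduced flavonoid release by intact cells may partly reflect uptake.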